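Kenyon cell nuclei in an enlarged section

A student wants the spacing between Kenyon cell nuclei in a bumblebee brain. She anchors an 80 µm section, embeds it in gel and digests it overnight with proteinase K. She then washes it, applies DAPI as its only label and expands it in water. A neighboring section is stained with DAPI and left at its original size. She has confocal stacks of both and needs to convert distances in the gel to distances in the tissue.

First measure this specimen's expansion factor, since every distance depends on it. Under uniform swelling, a nucleus of diameter d acquires diameter Ed. Averaging over ten nuclei of the same Kenyon cell type in each section gives E = mean expanded diameter / mean unexpanded diameter. Gaps scale identically, so an observed spacing L corresponds to L/E in the tissue.

Brightness follows from the same geometry. Volume grows by E³, so a label of initial concentration C ends at fC/E³, where f is the fraction surviving gelation and digestion. For antibodies applied before embedding, f can be small. That is when repeating the primary and secondary after digestion can be worth four extra days.

Here the sole label is DAPI, which binds DNA and was added after digestion. It never passed through those damaging steps, and there is no antibody signal to restore. The student should analyze her stacks as they are, measuring center-to-center distances in three dimensions and dividing by her measured E, with both stacks calibrated for their imaging media.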